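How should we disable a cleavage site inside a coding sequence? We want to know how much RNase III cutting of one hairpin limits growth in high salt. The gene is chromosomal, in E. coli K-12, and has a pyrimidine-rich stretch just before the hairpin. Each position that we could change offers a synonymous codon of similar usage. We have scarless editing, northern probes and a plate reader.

Best answer: Most people would worry about introducing rare codons, but your similarly used alternatives take care of that.

Rewriting a decay signal does raise another possibility, since fresh sequence can attract a different processing system and so hide the benefit of removing the first. In budding yeast, synonymous changes can create a splice acceptor, particularly after a pyrimidine tract, and the resulting splicing probably destroys some of the RNA that was spared from cleavage. That requires a spliceosome, however, and E. coli has none. Your tract cannot act that way.

Use ordinary synonymous substitutions. Pick changes that break pairing around the cleavage site, check the predicted fold, and install them at the native locus. Confirm by northern blot that the cleavage products disappear. Then measure growth rates of mutant and parent side by side, with and without salt, and report the salt-specific improvement as your estimate.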